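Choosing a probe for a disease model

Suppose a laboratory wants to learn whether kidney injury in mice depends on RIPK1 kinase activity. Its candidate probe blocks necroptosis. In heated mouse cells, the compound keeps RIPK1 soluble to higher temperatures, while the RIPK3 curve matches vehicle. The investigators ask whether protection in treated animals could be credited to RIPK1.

That attribution requires excluding RIPK3, which these curves cannot do. Even GSK′872, an established RIPK3 inhibitor, leaves endogenous RIPK3 melting detectably unchanged, so adding it as a control would not rescue the experiment. The probe could still inhibit both kinases.

Before dosing animals, titrate the probe against recombinant mouse RIPK3 in a dye-based thermal shift assay and a kinase assay. Require GSK′872 to respond in each. If the probe affects neither, RIPK3 kinase inhibition is an unlikely explanation for protection. If it affects both, choose a more selective probe.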